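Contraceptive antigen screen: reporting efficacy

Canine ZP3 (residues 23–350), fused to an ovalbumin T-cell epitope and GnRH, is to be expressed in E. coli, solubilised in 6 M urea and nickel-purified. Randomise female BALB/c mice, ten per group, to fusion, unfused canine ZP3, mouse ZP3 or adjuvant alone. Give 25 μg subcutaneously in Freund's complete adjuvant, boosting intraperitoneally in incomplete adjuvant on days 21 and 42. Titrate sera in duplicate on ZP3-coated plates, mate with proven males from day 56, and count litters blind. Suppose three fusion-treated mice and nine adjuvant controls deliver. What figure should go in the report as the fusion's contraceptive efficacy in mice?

Let's put the two fractions on the board: 3/10 deliver after the fusion and 9/10 after adjuvant alone. Seven treated mice had no litter, but we would expect about one to fail anyway, so we need to measure the loss against the control rate.

Could the regimen itself cause infertility? Intraperitoneal Freund's can produce inflammation and adhesions around the reproductive tract. To explain our result, it would have to stop most mice breeding, yet nine controls delivered after the same injections. Residual urea or bacterial endotoxin in the protein is less well matched, but we mate two weeks after the last boost, when acute effects should have passed. Neither is a plausible cause of so large a drop.

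Then we might ask which part of the fusion is working. Antibodies to GnRH could suppress cycling, while antibodies to canine ZP3 would have to cross-react with the mouse zona, and our ZP3 plates cannot settle that. The unfused ZP3 group will help with attribution. Either route is real contraception by the fusion, though, so the figure is unaffected.

We therefore calculate 1 − (0.30/0.90) and report about 67% contraceptive efficacy, defined as the reduction in the proportion of females delivering relative to adjuvant controls over this mating period. Alongside it we give the counts, 3/10 versus 9/10, and a rough 95% confidence interval of 12% to 87%.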